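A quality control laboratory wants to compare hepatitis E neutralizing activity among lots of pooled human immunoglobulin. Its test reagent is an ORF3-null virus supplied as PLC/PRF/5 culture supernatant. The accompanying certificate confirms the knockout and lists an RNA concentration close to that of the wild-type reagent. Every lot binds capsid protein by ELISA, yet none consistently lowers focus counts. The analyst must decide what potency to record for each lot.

**1. Should the lots be recorded as inactive?**

No, because their antibodies may never have reached the capsid. PLC/PRF/5 cells export plenty of membrane-covered virus without ORF3. The certificate establishes the knockout but says nothing about capsid exposure, and pelleting would leave the covering intact.

**2. How should the measurement be repeated?**

Strip the reagent just as you would wild type. Combine nine volumes of clarified supernatant with one of 10% (w/v) sodium deoxycholate and hold for 2 hours at 37°C. Recover the virus above a 50 kDa polyethersulfone filter at about 3,300 × g for 10 minutes. Exchange the buffer if a processed medium blank damages cells. Retitrate, test a fixed focus-forming dose against fourfold immunoglobulin dilutions, and compare 50% endpoints.

**3. What makes the new values credible?**

A known positive should neutralize treated virus dose-dependently while largely sparing mock-treated virus, and a negative should spare both. Support for this procedure comes from animal sera, so verify it with immunoglobulin too. The values measure anti-capsid potency and cannot establish protection in patients.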